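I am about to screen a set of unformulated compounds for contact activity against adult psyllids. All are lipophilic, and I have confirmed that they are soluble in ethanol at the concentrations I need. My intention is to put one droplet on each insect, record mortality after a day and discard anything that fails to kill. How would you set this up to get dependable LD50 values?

Build the whole screen around ethanol containing 0.01% Tween-80, including the controls. With solvent alone, you could discard a useful compound, because material that dissolves completely may still barely reach its target. The resulting error in LD50 can exceed an order of magnitude.

Mix one part of 1% (v/v) Tween-80 in ethanol with 99 parts ethanol. Dissolve each compound in this at 1.5 mg/mL, then dilute in threefold steps with the same mixture. Droplets of 200 nL will give 300, 100, 33, 11 and 3.7 ng, a range you can recenter after a pilot.

Apply them to the abdomens of chilled adults, using roughly ten per dose in each of three cohorts. At 24 hours, confirm that fewer than 10% of controls have died. Fit your curves to (T − C)/(1 − C), where T and C are the proportions dead in treated and control groups, and quote the vehicle with each estimate.

This surfactant level rests on limited evidence and may not be optimal. Check apparent failures with and without it, using separate controls, before you turn to new solvents or stronger doses.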